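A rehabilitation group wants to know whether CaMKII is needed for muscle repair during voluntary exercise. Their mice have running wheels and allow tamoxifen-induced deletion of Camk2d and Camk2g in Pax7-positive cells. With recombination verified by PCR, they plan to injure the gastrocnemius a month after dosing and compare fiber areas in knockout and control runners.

Fiber growth responds to protein, and after deletion, protein falls only through decay or division. Satellite cells that stay quiescent do not dilute it, and preliminary evidence suggests CaMKII can survive there for at least three months. Running cannot be assumed to activate them all, so a single injury risks a false negative.

It follows that division must come first. Injure every group, allow eight weeks of regeneration, and confirm CaMKII loss by blotting myoblasts from a separate cohort's repaired muscle. Then reinjure that muscle in the remaining runners and measure fiber areas 14 days later.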